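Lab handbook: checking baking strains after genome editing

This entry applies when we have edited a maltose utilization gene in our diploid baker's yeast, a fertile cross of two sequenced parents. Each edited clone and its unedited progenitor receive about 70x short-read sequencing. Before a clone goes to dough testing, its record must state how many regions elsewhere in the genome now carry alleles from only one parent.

The usual practice is to report every cluster of newly homozygous SNPs. This can blame editing for genotyping artifacts, since a few neighboring markers may share alignment errors even in deep, carefully mapped data.

1. Restrict analysis to sites heterozygous in the progenitor and callable in all clones, so that records are comparable.
2. Locate same-parent homozygous runs and examine coverage, because deletions also remove alleles.
3. Require at least ten SNPs before merging or counting runs. Smaller ones, particularly pairs and triplets, are unreliable and must be logged as unconfirmed.
4. Sequence a whole tetrad from several of these clones, because haploid calls are clearer. Only 4:0 segregation supports a region, while 2:2 or 3:1 reveals retained heterozygosity.
5. Calculate the share of disproved regions at each SNP count, and reset the requirement to the lowest count with none at or above it. Ten is provisional, so repeat this whenever the cross, depth, platform or caller changes.
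6. Check important short candidates by Sanger sequencing and record them separately, because the filter also excludes real small changes.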